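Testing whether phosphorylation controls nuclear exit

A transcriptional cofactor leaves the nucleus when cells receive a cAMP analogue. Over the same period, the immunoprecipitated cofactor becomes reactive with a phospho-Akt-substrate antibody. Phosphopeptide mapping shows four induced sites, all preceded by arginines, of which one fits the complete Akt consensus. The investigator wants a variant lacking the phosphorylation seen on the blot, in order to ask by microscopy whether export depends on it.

The imaging is interpretable only if the variant has lost that phosphorylation. Changing the consensus residue alone will probably leave the band, since Akt-substrate antibodies also recognize PKA-type sites without an arginine at −5. Normal export of that variant could then be misread as independence from phosphorylation.

Treat all four sites as candidates, and inspect the map for uncovered regions. Prepare single and combined alanine substitutions, including the quadruple. Blot each beside wild type, with and without the analogue, and normalize to recovered cofactor. Divide each variant's stimulated-minus-basal signal by the wild-type difference to obtain the fraction retained. This fraction must be measured, as motif quality does not predict it and the evidence from mutants is limited.

Take a combination with background-level induction to the microscope, alongside the single mutants. First verify that it retains basal functions, such as nuclear entry and partner binding. Failure of export then implicates the set, and restoring residues individually shows which matter. Confirm the sites on endogenous cofactor with mutant-validated, site-specific antibodies, and establish the kinase in separate experiments.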